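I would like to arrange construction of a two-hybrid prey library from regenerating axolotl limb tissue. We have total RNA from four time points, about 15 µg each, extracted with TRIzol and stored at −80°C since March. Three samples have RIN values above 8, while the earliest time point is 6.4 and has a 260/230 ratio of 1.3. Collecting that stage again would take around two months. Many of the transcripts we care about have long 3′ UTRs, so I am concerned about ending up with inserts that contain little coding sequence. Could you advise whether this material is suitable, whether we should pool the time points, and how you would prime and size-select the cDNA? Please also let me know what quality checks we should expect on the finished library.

Your three good samples are suitable, and the earliest is probably usable, so I would not recollect yet. Storage at −80°C is fine. The low 260/230 most likely reflects guanidine or phenol carryover, so clean that sample on a column with DNase treatment, expecting to lose 20 to 30%, then recheck it. A ratio near 1.8 or above with distinct rRNA peaks is adequate, and early wound tissue often gives a lower RIN. Recollect only if the trace is mostly smear or the RIN falls below about 6, and that stage is central to your question.

I would pool the time points, since you can establish timing afterwards by qPCR. Keep 2 µg of each back and combine roughly equal amounts. If the early sample remains doubtful, build from the other three and add a separate early library later.

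Use random priming on poly(A)-selected RNA, because oligo(dT) priming would give many inserts containing only 3′ UTR. Your pool should yield roughly 0.5 to 1 µg of mRNA, which suits a template-switching protocol with minimal PCR cycles. Some standard unamplified protocols need more, so confirm the input with the provider. Poly(A) selection will bias the degraded sample towards 3′ ends, and rRNA depletion is better for it if probes that work on axolotl are available. Select cDNA of about 0.7 to 2 kb, removing fragments below 500 bp, and clone directionally, ideally in all three frames. Normalization is worthwhile because collagen, keratin and muscle transcripts will be abundant.

Expect at least two million independent primary clones, preferably five to ten million, with over 90% carrying inserts averaging about 1 kb. For a library supplied in yeast, ask for the independent transformant count and a viable titre above 2 × 10⁷ cells/ml. Request sequences from 48 to 96 random clones, scored for orientation, frame, UTR, rRNA and redundancy. Before accepting it, test by PCR for the coding regions of several genes you care about, including one specific to the earliest stage.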